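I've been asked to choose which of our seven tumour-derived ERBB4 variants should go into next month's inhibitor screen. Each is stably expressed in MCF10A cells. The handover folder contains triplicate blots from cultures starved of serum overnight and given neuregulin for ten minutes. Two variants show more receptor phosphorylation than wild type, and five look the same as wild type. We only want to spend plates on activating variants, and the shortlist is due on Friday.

I can't drop those five yet, because activating variants can match wild type after overnight starvation and a brief pulse. I need phosphorylation measured under the prolonged deprivation used to test growth. I'll keep the lines in EGF-free medium with 10% serum for eight days, with and without continuous 50 ng/mL neuregulin-1β, then divide each phospho/total ERBB4 ratio by wild type's in the same medium. Known activating S303F must separate from wild type for negatives to count. Reproducible increases join the shortlist, and negatives go to a second model. Friday's list will mark all five as undetermined.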